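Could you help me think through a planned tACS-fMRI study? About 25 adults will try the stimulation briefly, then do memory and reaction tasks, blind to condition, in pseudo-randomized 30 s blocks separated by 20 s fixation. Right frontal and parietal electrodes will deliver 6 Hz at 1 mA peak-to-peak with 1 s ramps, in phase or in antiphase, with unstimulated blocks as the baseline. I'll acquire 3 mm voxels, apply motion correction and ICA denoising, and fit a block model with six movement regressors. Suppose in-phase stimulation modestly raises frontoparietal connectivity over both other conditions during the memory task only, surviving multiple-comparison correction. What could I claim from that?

If this result proved wrong, where would I look? Head movement comes to mind first, since tingling could make people shift, and regressors and ICA leave some residue. But that residue would have to be greater with in-phase than antiphase stimulation, appear only during the memory task, and favour frontoparietal connections. Both active conditions deliver the same modest current through those electrodes, and participants will already have felt it. I think this explanation is unlikely, and comparing framewise displacement and reported sensations across conditions would show any large imbalance.

What would neither blinding nor denoising reveal? Changing phase can also change where current flows. With a shared return electrode, in-phase currents add at the return, while antiphase current passes mainly between the frontal and parietal sites. The fields can therefore differ appreciably in distribution as well as timing. That could mislead me about mechanism, so I would model both fields, but the difference would still be an effect of stimulation. BOLD is also too slow to show whether 6 Hz rhythms actually synchronised.

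I would claim that in-phase 6 Hz stimulation, as delivered by this montage, modestly increases frontoparietal BOLD connectivity during the memory task relative to antiphase and no stimulation. To call the effect task-specific, I would want the stimulation-by-task interaction to support it. The finding is consistent with phase-dependent modulation of an engaged network, while theta entrainment remains an interpretation and any memory benefit needs the behavioural data.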